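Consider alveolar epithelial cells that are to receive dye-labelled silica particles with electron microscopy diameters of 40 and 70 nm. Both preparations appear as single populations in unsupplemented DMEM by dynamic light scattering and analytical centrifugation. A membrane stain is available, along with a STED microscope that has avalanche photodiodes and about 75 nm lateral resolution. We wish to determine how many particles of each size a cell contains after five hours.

A hasty count from cells dosed in that DMEM would assume that particles separate in liquid remain separate on cells. To see why this matters, follow the signal.

An image is the sum of one blurred spot per particle. Counting requires each spot to exceed background, stay below saturation, and be divided from its neighbours by an intensity minimum. Without serum, silica can assemble on membranes into micrometre-sized agglomerates, unseen by any cell-free measurement. Their overlapping signals saturate the photodiodes and erase the minima. Weaker excitation scales everything down, burying single particles without restoring the minima. The remedy must therefore act during exposure, and the steps follow.

1. Spots must stay apart, so dilute the stock freshly into DMEM with 10% fetal bovine serum, whose proteins probably stabilise the particles and reduce adhesion.
2. A particle of diameter d and density ρ weighs ρπd³/6, so mass concentration C gives N = C/(ρπd³/6). At 1.8 g/cm³, a starting dose of 9 × 10¹⁰ per mL requires about 5.4 µg/mL at 40 nm and 29 µg/mL at 70 nm.
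3. Delivery depends on depth and time, so use 1 mL per well throughout a 12-well plate. Incubate for five hours at 37 °C under CO₂, wash twice and fix.
4. Agglomeration happens on cells, so judge it from a preliminary image of them, decreasing the dose if clumps remain. Repeat this for any new cell type or coating, where evidence is lacking. Verify intact membranes by lactate dehydrogenase release.
5. With minima preserved, sample whole cells at 30 nm laterally and 130 nm axially. Deconvolve, set Otsu thresholds, split by watershed, and count objects wholly inside the filled membrane boundary.
6. An unresolved cluster of width w holds roughly w/d particles as a chain, 0.91(w/d)² as a sheet, or 0.74(w/d)³ as a sphere. Blur exaggerates w, and bleaching conceals dim particles.

The outcome is an object count and a separate, approximate particle range, both describing uptake in serum.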